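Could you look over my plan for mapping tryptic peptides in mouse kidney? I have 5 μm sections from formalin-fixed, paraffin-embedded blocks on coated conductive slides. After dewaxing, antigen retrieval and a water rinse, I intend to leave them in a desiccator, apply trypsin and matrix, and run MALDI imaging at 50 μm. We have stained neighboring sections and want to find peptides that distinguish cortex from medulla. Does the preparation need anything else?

A peptide image is built from spectra collected at a grid of positions, so it records the tissue as preparation has left it. When a delicate, unfixed section is rinsed, evaporation can crack it, probably through capillary forces, and those gaps appear in the map. Such samples benefit from being transferred from isopropanol into a CO₂ critical point dryer.

Your kidneys were fixed in formalin. Their proteins are crosslinked, and sections like these routinely tolerate washing and air drying. The weak, unfixed structure that calls for special drying is absent, so use the desiccator as planned.

Once the slides are dry, spray trypsin evenly and digest in a humid chamber, avoiding droplets that could move peptides. Apply α-cyano-4-hydroxycinnamic acid, calibrate with peptide standards and acquire your images. Include a section without trypsin to show which signals depend on digestion. Make the usual inspection for lifting after antigen retrieval, then align the ion images with your stained neighbors and compare cortex with medulla, treating each mouse as one replicate.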